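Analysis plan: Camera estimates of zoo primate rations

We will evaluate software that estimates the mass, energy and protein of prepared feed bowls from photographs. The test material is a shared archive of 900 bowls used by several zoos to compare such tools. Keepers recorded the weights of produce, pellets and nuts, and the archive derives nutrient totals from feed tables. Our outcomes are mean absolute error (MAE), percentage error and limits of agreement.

Verify the archive's values before scoring, and present every outcome under both released and corrected labels. Direct scoring could largely measure data entry: k labels inflated by a large amount E among n bowls raise the residual standard deviation from s to roughly sqrt(s² + kE²/n). Even a handful can therefore widen the limits severalfold.

An analyst without access to predictions will summarise each target in every split and flag amounts no bowl could hold. The analyst will also compare each feed item with its normal allowance and reconcile item weights with totals.

Flagged bowls will be reviewed against their images. Independently supported corrections will carry through to mass and every nutrient. Authentic large rations will stay, while irreparable entries will leave the corrected set only. All decisions will be logged and counted.

Using unchanged predictions and d = prediction − label, each version will receive MAE = mean(|d|), percentage error = 100 × MAE / its own mean label, and limits = mean(d) ± 1.96 × SD(d). If no errors emerge, one analysis will suffice.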